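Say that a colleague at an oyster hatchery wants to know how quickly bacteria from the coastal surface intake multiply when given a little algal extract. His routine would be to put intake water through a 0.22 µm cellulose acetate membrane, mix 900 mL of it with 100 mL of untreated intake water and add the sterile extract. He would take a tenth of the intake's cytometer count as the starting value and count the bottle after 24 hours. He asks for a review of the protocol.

Taking a tenth of the intake count is customary, but it leaves out every cell in the other 900 mL. About a tenth of the heterotrophic prokaryotes in coastal surface water pass 0.22 µm polyethersulfone, and other materials pass anywhere from about 1% to a quarter. The passing cells tend to be small and differ in taxonomic proportions from those held back.

Across that range, his bottle could start at roughly 1.1 to over 3 times the value he assumes. By calculation, that adds between about 0.1 and 1.2 per day to his growth rate. The 12% fallback for polyethersulfone is not a figure for cellulose acetate, so he needs his own counts.

1. He should filter his working volume through the membrane he will actually use, and repeat this check with each batch.

2. He should stain intake water, fresh filtrate and a cell-free blank, and run all three at identical settings that pick up small, dim cells.

3. If the filtrate reads above the blank, he should calculate f = (filtrate − blank)/(intake − blank). If it does not, he can treat starting carryover as negligible.

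4. He should plan on N₀ = N × (0.1 + 0.9f), where N is the blank-corrected intake abundance. If N were a million per mL and f were 0.05, he would expect 145,000 per mL. If that is too many, the first thing to try is a 0.1 µm filter, followed by a recount.

5. He should incubate a bottle of filtrate alone whatever the first count shows, because even a few passing cells may multiply.

6. He should count each mixture as soon as it is made and again at the end. The filtrate holds real cells, so only the cell-free blank is subtracted.

The rate to report is ln(Nₜ/N₀)/t, using those two measured counts and the elapsed time in days.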